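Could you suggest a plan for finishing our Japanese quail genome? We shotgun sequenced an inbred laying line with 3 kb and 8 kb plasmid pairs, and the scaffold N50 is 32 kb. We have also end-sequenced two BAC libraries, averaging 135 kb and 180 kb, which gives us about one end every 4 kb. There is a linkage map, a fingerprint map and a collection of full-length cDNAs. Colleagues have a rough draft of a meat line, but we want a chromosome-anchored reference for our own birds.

Ask your colleagues for that draft, because you need it before you load the BAC pairs.

Your inserts are four to six times as long as your scaffolds, so a pair usually jumps over several neighbors. Those neighbors get linked into other chains, and each chain records the others' sequence as empty gaps. The assembly becomes interleaved and much too long, even at your end density. Fingerprints are too coarse to repair it. Nor would I count on a global position solver, which is untested here and faces insert-size scatter comparable to a whole scaffold.

1. Confirm that the plasmid links are exhausted, using 3 kb before 8 kb.
2. Check that the meat-line draft was assembled independently and is collinear with your linkage map. Fragmentation is acceptable, since its breaks will mostly differ from yours. If it is unsuitable, replace steps 3 and 4 with 40 kb fosmid end pairs.
3. Align the drafts, choosing an identity cutoff from their single-copy divergence. Chain good hits into unique anchors by dynamic programming, tolerating small gaps at polymorphic repeats.
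4. Join your scaffolds wherever they anchor consecutively on one meat-line scaffold. This step matters most. Demand two pieces of evidence per join, here and throughout. Take order, orientation and rough spacing, but copy no bases, or you will erase real differences between the lines.
5. Add the 135 kb BACs, then the 180 kb BACs, and anchor to the maps.

Afterward, compare the total span with a genome size estimated from your original scaffolds plus unassembled reads. A large excess points to interleaving. Plot genetic against physical marker positions, suspecting the map where both independent drafts contradict it. Count cDNAs aligning in one piece to mapped sequence, and verify that unplaced pieces contain few genes.

Experience with this approach comes from rice, and borrowed order can conceal rearrangements, so inspect those marker plots closely.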